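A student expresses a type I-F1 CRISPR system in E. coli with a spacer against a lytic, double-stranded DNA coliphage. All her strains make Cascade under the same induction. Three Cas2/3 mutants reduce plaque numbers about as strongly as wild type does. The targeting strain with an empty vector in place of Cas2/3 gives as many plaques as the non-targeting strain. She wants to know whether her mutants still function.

**When can plaques mislead about Cas2/3?**
They mislead when Cascade protects by itself, as type I-F1 Cascade can against M13. Dead mutants then look normal, and you need target plasmid transformation scored against Cascade alone.

**Does that apply here?**
No. Her empty-vector strain contains targeting Cascade and is fully sensitive, so protection against this phage requires Cas2/3.

**How should she proceed?**
She should divide each titre by the non-targeting titre and compare the mutants with wild type as usual. Their similar protection shows that they retain interference function under these conditions.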